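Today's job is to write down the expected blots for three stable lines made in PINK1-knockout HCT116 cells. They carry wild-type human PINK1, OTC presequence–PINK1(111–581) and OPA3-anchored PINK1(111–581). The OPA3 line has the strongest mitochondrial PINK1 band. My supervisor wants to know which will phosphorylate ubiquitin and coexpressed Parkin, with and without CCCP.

Predict from the delivery route: I expect wild type and the OTC fusion to signal after CCCP, and OPA3 to give little or nothing either way. All three retain the helix from Ile111 that packs against the C-terminal extension, but the anchor bypasses the TOM import complex, which activation probably needs. Neither its heavy band nor reported Parkin recruitment predicts phosphorylation. Results elsewhere are mixed, so I will check both phospho-Ser65 substrates after three hours of vehicle or 10 µM CCCP, titrating expression if OPA3 signals.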